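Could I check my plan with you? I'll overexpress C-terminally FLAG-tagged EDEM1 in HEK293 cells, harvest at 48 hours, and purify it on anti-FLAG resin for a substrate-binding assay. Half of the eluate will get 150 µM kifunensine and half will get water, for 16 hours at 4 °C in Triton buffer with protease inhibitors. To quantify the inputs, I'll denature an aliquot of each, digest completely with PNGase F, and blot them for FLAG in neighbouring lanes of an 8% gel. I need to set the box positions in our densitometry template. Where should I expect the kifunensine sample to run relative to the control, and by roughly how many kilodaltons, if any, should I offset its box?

An offset requires a difference between the aliquots that survives both denaturation and deglycosylation. Both come from one eluate, so the FLAG tag, signal sequence processing and any modifications acquired in the cells are shared. Only the 16 hour incubation can separate them.

Kifunensine is a noncovalent inhibitor of about 232 Da, which dissociates in SDS and adds no mass. It could also act indirectly, because EDEM1 is itself a glycoprotein with weak mannosidase activity. In the water control, EDEM1 or a copurifying mannosidase might trim its N-glycans, leaving the inhibited sample slightly heavier. However, trimming should be slow at 4 °C, and PNGase F removes trimmed and untrimmed chains alike. Complete digestion converts the same occupied asparagines to aspartates, leaving identical polypeptides.

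Proteolysis could produce a lasting difference if inhibitor binding protected the protein, but the cold and the protease inhibitors make appreciable selective clipping unlikely. Any O-glycans would survive PNGase F, but trimming a few mannoses from them would scarcely register on an 8% gel. Triton and salts can distort migration, yet both lanes receive the same amounts, with water matching the added volume. Any antibody shed from the resin is likewise divided equally.

Deglycosylated, tagged EDEM1 should run at roughly 70 to 75 kDa. Variable signal sequence cleavage may broaden or split the band, but would do so equally in both lanes.

Expect the kifunensine sample to run level with the control, and set the offset to 0 kDa. Use identical boxes at the same height, centred on the FLAG signal near 70 to 75 kDa. The absolute position is approximate, but comigration is very nearly certain.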